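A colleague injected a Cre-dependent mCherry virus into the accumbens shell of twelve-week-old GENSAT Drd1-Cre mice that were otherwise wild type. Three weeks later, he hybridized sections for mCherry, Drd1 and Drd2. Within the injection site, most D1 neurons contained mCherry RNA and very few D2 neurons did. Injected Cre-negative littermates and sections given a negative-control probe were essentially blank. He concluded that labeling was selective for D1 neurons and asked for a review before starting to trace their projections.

His reading is sound, and the direct comparison of D1 and D2 neurons answers his question.

This driver calls for more caution when it is bred to an inherited floxed allele. That allele is present throughout development, so any episode of Cre expression can delete it permanently. In such a cross, most shell D2 neurons can lose the mRNA too, although whether early recombination or indirect downregulation is responsible remains unsettled. Both populations then have to be measured against Cre-negative and germline-null animals.

Here the only Cre target arrived in a virus at twelve weeks. Any Cre made earlier in life had no floxed sequence to act on, and no endogenous gene has been deleted. There is also no shortened knockout transcript for the probe to detect. He can finish with the ordinary checks.

1. Outline the injection site within the shell, applying the same anatomical criteria to every mouse.

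2. Set detection thresholds using the negative-control probe, and use the injected Cre-negative animals to assess expression that occurs without Cre.

3. Classify cells by Drd1 and Drd2 with the mCherry channel hidden, keeping the few double-positive cells as a separate group.

4. Calculate specificity as the number of mCherry-positive D1 cells divided by all mCherry-positive cells. Calculate coverage as the same numerator divided by all D1 cells in the outlined area.

5. Report both values for each mouse, along with the fraction of D2 cells labeled and any spread into the core.

His sections already show the expected pattern with clean controls. He can go ahead with tracing, using the same virus, dose and injection age.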